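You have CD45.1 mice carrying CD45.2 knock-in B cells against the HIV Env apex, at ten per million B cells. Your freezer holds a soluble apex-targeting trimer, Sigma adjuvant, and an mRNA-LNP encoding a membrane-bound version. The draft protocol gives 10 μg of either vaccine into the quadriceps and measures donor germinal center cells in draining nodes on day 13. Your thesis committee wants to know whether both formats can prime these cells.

**1. Would an empty protein result answer the committee?**

No. Using one route looks fair, but this formulation can be nearly silent in muscle and still prime intraperitoneally at an identical dose. Host germinal centers offer no reassurance, since they can form without an intact apex.

**2. How should you rewrite the protocol?**

Make intraperitoneal injection with a spleen readout the main protein test. Mix 10 μg of trimer in 100 μL of PBS with 100 μL of adjuvant for 25 minutes or longer, and deliver all 200 μL the day after transfer. Retain quadriceps mRNA, and count quadriceps protein as an additional control, taking inguinal nodes from both. On day 13, calculate 100 × donor germinal center B cells ÷ all germinal center B cells, verifying specificity with antigen and epitope-knockout probes.

**3. What could you claim if only the intraperitoneal protein group and the mRNA group respond?**

Both formats can prime. Their ratio reflects route and tissue as well as format. The route effect rests on limited mouse work, so other formulations need their own two-route pilot, and nothing follows about failure in primates.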